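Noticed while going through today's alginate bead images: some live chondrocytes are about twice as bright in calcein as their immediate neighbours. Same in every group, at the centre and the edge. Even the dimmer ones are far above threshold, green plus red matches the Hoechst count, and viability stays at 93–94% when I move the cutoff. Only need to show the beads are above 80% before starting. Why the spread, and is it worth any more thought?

A twofold spread is normal and needs no more thought. Calcein brightness depends on cell size, esterase activity and dye retention, all of which vary between healthy chondrocytes, and neighbours in a bead also sit at slightly different depths relative to the focal plane.

The checks that matter are already done: every nucleus is accounted for, and the result holds when you move the cutoff. At 93 to 94%, the beads are comfortably above your 80% requirement, so you can start.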